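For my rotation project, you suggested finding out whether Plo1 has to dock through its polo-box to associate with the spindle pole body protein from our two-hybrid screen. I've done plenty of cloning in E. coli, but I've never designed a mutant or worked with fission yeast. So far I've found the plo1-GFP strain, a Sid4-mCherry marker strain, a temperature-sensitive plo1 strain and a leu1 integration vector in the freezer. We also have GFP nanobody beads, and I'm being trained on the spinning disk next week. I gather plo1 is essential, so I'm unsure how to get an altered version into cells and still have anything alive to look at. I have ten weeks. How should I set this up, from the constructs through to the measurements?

Add each mutant as a second copy, so endogenous plo1 keeps cells alive.

1. In weeks 1 to 3, clone plo1-GFP with its promoter into the leu1 vector. Make versions matching human Plk1 H538A/K540M (phosphate pincer) and budding yeast Cdc5 W517F/V518A/L530A (peptide-binding cleft), using an alignment to find the residues. Pincer mutations alone leave much of Cdc5 on cohesin, making docking look dispensable. Plo1 may differ, so compare both.
2. In weeks 4 and 5, integrate each into leu1-32 Sid4-mCherry and temperature-sensitive strains, checking by PCR and blotting for equal levels, since cleft mutations could disturb folding. HA-tag the partner.
3. In weeks 6 to 8, measure GFP at mitotic poles (30 cells, three cultures) and test rescue at 36°C against empty vector.
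4. Finish with nanobody pulldowns from mitotically enriched cells, with phosphatase inhibitors and a no-GFP control. Losing the partner despite equal Plo1 recovery supports docking, whereas imaging only tests pole recruitment.

Meanwhile, try both mutants in our two-hybrid assay for an early answer.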